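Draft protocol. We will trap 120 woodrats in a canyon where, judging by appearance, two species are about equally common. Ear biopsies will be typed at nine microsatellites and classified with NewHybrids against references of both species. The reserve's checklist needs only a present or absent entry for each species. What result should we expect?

Comments. Classifying many individuals from little information can turn ordinary cases into apparent novelties. Daily brain imaging has this trouble when a synaptic spot that merely moved is scored as newly formed. Here, alleles of shared length could get roughly a tenth of pure woodrats labelled hybrids, enough to suggest interbreeding falsely.

To alter the checklist, however, those errors would have to remove every member of a species. Losing six or so from about sixty cannot do that. Expect dozens assigned to each species, and perhaps a dozen hybrid labels that have no bearing on either entry.

1. Trap and genotype as drafted.
2. Run NewHybrids with the usual settings.
3. List each species recovered as present.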